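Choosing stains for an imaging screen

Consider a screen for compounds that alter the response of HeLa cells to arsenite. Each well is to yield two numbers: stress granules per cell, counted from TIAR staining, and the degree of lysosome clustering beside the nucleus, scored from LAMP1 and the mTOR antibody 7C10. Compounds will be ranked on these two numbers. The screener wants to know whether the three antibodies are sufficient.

They are sufficient. Extra care with mTOR antibodies is needed when an experiment asks where mTOR goes under stress. In arsenite-treated HeLa cells, 7C10 detects late endosomes and lysosomes and another mTOR antibody detects stress granules, so that question calls for an antibody for each pool.

Here, neither number depends on whether granules contain mTOR. TIAR identifies a granule regardless of its mTOR content, and 7C10 is being used on the very compartment it is known to stain, with LAMP1 marking the organelles independently. A second mTOR antibody would add wells and expense without improving either measurement.

The procedure is therefore the ordinary one. Include unstressed and arsenite-plus-vehicle controls on every plate, and fix, stain and image all wells alike. Outline the cells and nuclei, count TIAR foci in the cytoplasm, and score how closely the LAMP1 and 7C10 puncta gather beside the nucleus. Describe hits as changing granule number or lysosome clustering, and run the screen with the panel as designed.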